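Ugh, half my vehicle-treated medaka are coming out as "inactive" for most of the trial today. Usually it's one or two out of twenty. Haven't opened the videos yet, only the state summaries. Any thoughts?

My first bet is a tracking or settings problem, since lost fish often get scored as motionless. Open two "inactive" videos and one normal one with the tracking overlay on, which should settle it in five minutes.

If the fish swims while the dot sits still or vanishes, look for changed lighting, shifted arenas or a background image that includes a fish. Fix that and retrack. If the dot follows properly, compare the scale, frame rate and inactivity threshold with your last good run, then reanalyse.

If they really are still, freezing on the bottom suggests handling stress, vibration or too little acclimation, while general sluggishness suggests cold water. Check the temperature against your usual value, and see whether the affected fish cluster by position, run order or home tank. Gasping or loss of balance needs clean, aerated water straight away and a check of oxygen, ammonia and chlorine.

The vehicle is the other candidate, particularly with a new bottle or dilution. If nothing else turns up, compare a few untreated fish with some in old and freshly made vehicle.

Don't drop the inactive controls or tune the threshold until they look normal. A software fault can be corrected across all groups from today's videos, but if the controls really were abnormal, I'd repeat the run.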